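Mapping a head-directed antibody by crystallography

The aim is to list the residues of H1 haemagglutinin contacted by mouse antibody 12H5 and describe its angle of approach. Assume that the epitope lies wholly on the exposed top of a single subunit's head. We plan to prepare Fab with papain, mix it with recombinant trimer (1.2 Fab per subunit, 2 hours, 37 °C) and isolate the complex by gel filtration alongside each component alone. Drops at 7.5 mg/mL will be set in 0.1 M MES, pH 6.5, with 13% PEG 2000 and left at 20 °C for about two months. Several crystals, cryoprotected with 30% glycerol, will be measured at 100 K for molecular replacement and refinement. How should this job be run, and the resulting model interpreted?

Run the job as planned. A well-resolved interface will give both the contact residues and the angle of approach.

Pool the gel filtration peak that elutes ahead of free trimer, and confirm by SDS-PAGE that it contains haemagglutinin and Fab. Collect the best data available, ideally to about 3 Å or better. For molecular replacement, search with an H1 head and with the Fab variable and constant modules separately, because the Fab elbow is flexible. Add the stem if the density supports it, rebuild the antibody loops, and refine while monitoring R-free.

List haemagglutinin residues within about 4 Å of the Fab, stating the numbering scheme and identifying hydrogen bonds, salt bridges and buried area. Check these contacts against an omit map, and exclude lattice contacts, which lie outside the interface formed by the complementarity-determining loops. Report the approach as the angle between the pseudo-twofold axis of the variable domains and the threefold axis of the trimer.

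Two months at 20 °C is long enough for traces of protease to trim haemagglutinin, so the crystals could contain only head and Fab. Would that mislead us? It could if the epitope spanned two subunits or depended on the stem, but this one lies entirely on top of a single head. The head is an independently folding, disulfide-stabilized domain that keeps essentially the same structure when isolated, and the Fab's orientation is fixed by its local contacts with that surface. Changes near the cut ends would be far from the binding site.

If only the head is present, state that in the report and superpose it on an intact H1 trimer to define the threefold axis. In either case, the model can be read as showing where and how 12H5 binds the trimer.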